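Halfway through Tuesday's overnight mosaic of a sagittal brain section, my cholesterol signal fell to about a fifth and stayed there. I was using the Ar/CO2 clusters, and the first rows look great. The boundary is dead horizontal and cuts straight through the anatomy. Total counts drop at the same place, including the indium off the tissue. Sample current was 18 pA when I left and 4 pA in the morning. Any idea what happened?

Your primary beam almost certainly lost current. The fall from 18 to 4 pA matches the signal loss, and the indium rules out the tissue.

I'd suspect the gas supply first, such as a low cylinder or a regulator or mixing fault. Check the pressure log at the boundary time. If pressure held, look for a drop in ioniser emission from an ageing filament, then a lens or Wien filter shift, which retuning should recover. Poor cluster formation despite normal supply pressure suggests a partly blocked nozzle and a call to the engineer.

Confirm a stable Faraday cup current and cluster size before repeating. Keep the first rows, but rerun on an adjacent section for comparisons, since rescaling won't restore lost counts and cholesterol migrates in vacuum.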